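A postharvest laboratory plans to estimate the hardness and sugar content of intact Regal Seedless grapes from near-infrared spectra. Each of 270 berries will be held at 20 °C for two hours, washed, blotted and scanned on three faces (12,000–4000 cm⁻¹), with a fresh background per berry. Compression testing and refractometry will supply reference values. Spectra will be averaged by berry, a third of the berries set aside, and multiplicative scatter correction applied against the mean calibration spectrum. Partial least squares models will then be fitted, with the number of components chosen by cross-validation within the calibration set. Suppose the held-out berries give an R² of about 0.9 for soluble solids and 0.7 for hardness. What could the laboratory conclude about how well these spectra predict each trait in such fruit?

Near-infrared spectra record overtones and combinations of O–H and C–H vibrations, so they respond quite directly to a grape's water and sugar. Hardness is sensed indirectly, through tissue structure, water status and changes that accompany ripening, and its compression reference tends to be noisier than refractometry. A better fit for sugar is therefore expected.

With so many wavenumbers, partial least squares can fit noise, so it is reasonable to ask whether these scores are inflated. That would require information from the test berries to have entered the model. Here the three scans are averaged before splitting, the scatter correction uses only the calibration mean, and the components are chosen within the 180 calibration berries. The other 90 provide a fair test of useful size.

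The laboratory can thus take the results at face value. An R² of 0.9 implies a prediction error of roughly a third of the standard deviation between berries. If soluble solids had a standard deviation of 2 °Brix, for example, the error would be about 0.6 °Brix. An R² of 0.7 implies an error of roughly 55% of the standard deviation in hardness. For such fruit measured this way, the spectra predict soluble solids well enough for useful non-destructive estimates on individual berries, and predict hardness moderately, well enough to sort softer from firmer fruit but not to replace a precise compression test.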